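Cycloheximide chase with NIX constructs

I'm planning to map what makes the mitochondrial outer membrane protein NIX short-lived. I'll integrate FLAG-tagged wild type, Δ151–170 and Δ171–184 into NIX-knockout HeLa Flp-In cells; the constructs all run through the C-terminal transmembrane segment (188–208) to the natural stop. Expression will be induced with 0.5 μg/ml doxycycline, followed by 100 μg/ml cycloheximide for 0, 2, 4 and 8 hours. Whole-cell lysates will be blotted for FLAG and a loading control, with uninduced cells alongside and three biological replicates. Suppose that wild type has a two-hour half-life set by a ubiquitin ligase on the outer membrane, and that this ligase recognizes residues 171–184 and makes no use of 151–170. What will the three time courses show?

My first question is whether the deletions would keep NIX away from the ligase, since a mislocalised protein could look stable. NIX is tail-anchored, so targeting depends on its transmembrane segment and immediate flanks. Both mutants keep that segment, residues 185–187 and the whole C-terminal tail. Δ171–184 comes close, but most of the protein would have to be misdirected to explain strong stabilisation, which seems unlikely with those signals intact. I'd keep FLAG at the N terminus, where it leaves insertion alone.

Next I consider what the drugs do besides their intended jobs. Doxycycline can inhibit mitochondrial translation, but 0.5 μg/ml is a low dose and is shared by all three lines. Cycloheximide can deplete ubiquitin or short-lived ligase components, which might flatten the late points. To hide the difference, though, it would have to stop degradation within the first couple of hours, whereas a two-hour half-life should be plain by four.

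I also wonder whether stabilised NIX could trigger mitophagy and be destroyed along with the mitochondria. That could produce some slow loss, but matching the ligase would require clearing about half the NIX-bearing mitochondria every two hours. That is implausible here, especially as cycloheximide tends to suppress autophagy.

So I expect wild type to fall to about 100%, 50%, 25% and 6% at 0, 2, 4 and 8 hours. Δ151–170 should follow essentially the same curve, since it keeps both the recognition site and the anchor. Δ171–184 should start higher and stay largely stable over the eight hours, with only slow loss through other routes. Normalising each construct to its own time zero, and including any SDS-resistant dimer band, should show clearly that 171–184 is required for rapid turnover and 151–170 is dispensable.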